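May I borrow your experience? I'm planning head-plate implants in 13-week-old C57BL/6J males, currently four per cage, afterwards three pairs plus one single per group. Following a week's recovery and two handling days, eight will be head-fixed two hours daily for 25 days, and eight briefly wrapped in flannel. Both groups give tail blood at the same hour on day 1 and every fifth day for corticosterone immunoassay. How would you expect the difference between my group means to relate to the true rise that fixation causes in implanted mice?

Let's follow a mouse through a sampling day. He is carried in, picked up and clamped. Corticosterone starts climbing within minutes, is high by half an hour, and usually remains elevated at two hours. Once released, he clears much of that rise within roughly an hour, so we need his blood as fixation ends. His control has had the same surgery and handling, followed by a brief wrap.

Could the wrap or bleed lift our baseline? A control bled 15–30 minutes after wrapping could be near his own smaller peak, but if we wrap him when fixation starts, he has two hours to settle. A bleed finished within two or three minutes of disturbing the cage largely precedes its own hormone response, so we sample cage mates together.

Back home, our mouse may live alone, which could shift his corticosterone. But both groups have the same housing mix, so that shift cancels. Even if isolation changed one mouse's response to fixation by half, our estimate would move by only roughly 6%. Three pairs plus a single makes seven, though, so we should place the eighth mouse alike in both groups.

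With that ordinary timing, we should expect the difference in means to approximate the true rise caused by fixation in implanted mice, beyond brief handling, without substantial bias either way. It describes the end of the session, and will probably be largest early on and shrink as the mice habituate.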